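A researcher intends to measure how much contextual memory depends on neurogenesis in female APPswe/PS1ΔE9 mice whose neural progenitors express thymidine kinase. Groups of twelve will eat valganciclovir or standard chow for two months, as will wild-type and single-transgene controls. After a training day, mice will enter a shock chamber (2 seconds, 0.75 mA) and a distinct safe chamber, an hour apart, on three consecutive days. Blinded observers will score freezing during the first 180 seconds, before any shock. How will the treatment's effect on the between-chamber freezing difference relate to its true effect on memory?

Valganciclovir is converted to ganciclovir, which viral thymidine kinase phosphorylates, allowing it to kill cells that are copying their DNA. Two months of treatment therefore depletes dividing neural progenitors and the young dentate granule neurons they would have supplied, while sparing mature neurons. The behavioural task asks whether a mouse remembers which chamber predicts a shock. Because freezing is scored before any shock that session, it reflects earlier learning, and subtracting safe-chamber freezing from shock-chamber freezing isolates the part specific to the context.

Freezing can also reflect anxiety, so could a more anxious treated group merely appear to have forgotten? A general tendency to freeze would raise both scores and largely cancel in the subtraction. For example, 50% against 20% and 60% against 30% both give a difference of 30 points. To erase that difference, anxiety would have to push freezing close to its ceiling, or raise it selectively in the safe chamber. One brief 0.75 mA shock a day usually produces moderate freezing in mice, leaving room for an increase, and the two raw scores would make any ceiling obvious. Learned fear spreading selectively to the safe chamber is itself a loss of contextual discrimination, which is what the task is meant to measure. Blinding protects the scoring, and the controls lacking thymidine kinase reveal any effect of the drug unrelated to progenitor loss.

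The treatment's effect on the freezing difference should therefore be a fair measure of its effect on this form of contextual memory, within the sampling error of twelve mice per group. If the memory depends on new neurons, treated mice will show a smaller difference, or develop it more slowly over the three days, than their counterparts on standard chow. If it does not, the groups should separate the chambers about equally well.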